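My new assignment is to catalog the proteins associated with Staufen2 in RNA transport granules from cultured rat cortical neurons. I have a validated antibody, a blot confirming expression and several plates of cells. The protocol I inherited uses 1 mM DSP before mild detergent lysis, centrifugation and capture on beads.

A rushed catalog could omit the granules themselves, because millimolar DSP may make them insoluble. FMRP can need about a hundredfold less, though I must check whether Staufen2 does too. I will start around 10 µM for half an hour at room temperature and span 0.5–100 µM, since a few halvings would stop short. Using reducing blots of equal cell equivalents, I will divide pellet signal by soluble signal for Staufen2 and a known partner. I will take the highest dose that leaves both ratios near their no-DSP values.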